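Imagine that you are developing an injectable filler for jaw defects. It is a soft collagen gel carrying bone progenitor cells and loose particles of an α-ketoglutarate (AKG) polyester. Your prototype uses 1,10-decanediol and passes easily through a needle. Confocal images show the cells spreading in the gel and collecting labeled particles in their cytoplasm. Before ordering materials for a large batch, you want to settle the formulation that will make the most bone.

Look at where those particles are. When they hydrolyze, the cell receives as many diol molecules as AKG molecules, so the diol is part of your treatment. Decanediol sounds attractive for slow release, but its particles suppress alkaline phosphatase, or ALP, an early marker of differentiation. They also raise inflammatory cytokines in stimulated macrophages. Switch to the better-tolerated 1,8-octanediol and you can expect more ALP and mineral, with little change in those cytokines. That switch matters more than anything else today.

First, melt equal masses of AKG and octanediol, which are also equal moles. Stir without catalyst for 36 hours at 120 °C under vacuum, aiming for 11–12 kDa.

Second, for greater activity, include 6 kDa polyethylene glycol, or PEG, in that melt at the same mass as AKG. Use the proton NMR peak near 3.65 ppm to look for roughly 13% incorporation by weight. Too much makes the polymer dissolve in water.

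Third, precipitate plain polymer from dichloromethane into methanol, or the PEG version from methanol into water.

Fourth, emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Homogenizing gives about 1 µm, while two minutes of probe sonication gives more potent particles about a tenth as wide. Evaporate the solvent and wash.

Fifth, titrate each size. Start near 60 µg of large particles or 20–30 µg of small ones per well of a 24-well plate, then repeat in your gel.

Finally, calculate the maximum diol concentration in mM by dividing µg/mL by 256, or by 284 for decanediol. Particles can do harm even when that much free diol is tolerated, perhaps because uptake concentrates it. Your filler must therefore beat untreated, diol-only and size-matched PLGA gels on ALP and mineral. Test macrophages with and without lipopolysaccharide too. Only two diols underlie this advice, and faster release from small or PEG-containing particles is an inference, so measure release yourself.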